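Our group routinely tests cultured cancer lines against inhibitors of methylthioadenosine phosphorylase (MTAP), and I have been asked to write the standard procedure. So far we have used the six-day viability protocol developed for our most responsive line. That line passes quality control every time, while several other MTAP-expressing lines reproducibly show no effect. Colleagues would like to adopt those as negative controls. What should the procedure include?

Require at least 12 days of exposure with supplemental methylthioadenosine (MTA) before anyone designates a negative control. Your present endpoint suits a fast responder. In slower lines, the IC50 can fall by roughly three orders of magnitude, ending in the nanomolar range despite an uneventful first six days. Passing quality control does not show that those lines were treated for long enough.

Write the procedure as follows:

1. Confirm that the line expresses MTAP. Deleted lines have no target, so this test does not apply.
2. Schedule the full course, taking particular care with heavy polyamine producers such as prostate cells.
3. Lay out a grid of inhibitor doses, spanning several logs upward from about 1 nM, against 0, 10 and 20 µM MTA. Give each MTA level a zero-inhibitor control. Expect little activity without the supplement, since endogenous MTA leaks into the medium, and expect potency to depend on the amount added.
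4. Exchange the medium, with both compounds, every 48 hours.
5. Every fourth day, count live cells in a small portion and passage the rest into more space, keeping the controls dividing.
6. For days 4, 8 and 12, scale totals up for any cells previously discarded. Calculate treated total divided by matching MTA-only total. The concentration at which this equals one half is the absolute IC50.
7. Compare successive estimates and extend any run in which they are still declining. Intermediate values can be unstable, so rerun those that disagree.
8. Enter each result with its exposure length and MTA level. Mark early flat curves as unresolved, and approve a negative control only when it is flat at every reading.

An optional day-4 blot may show increased MTAP, a possible reason for the lag. That association is insufficient to classify a line. The timing itself draws on sparse evidence from prostate models, so use step 7 to establish it for each new model.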